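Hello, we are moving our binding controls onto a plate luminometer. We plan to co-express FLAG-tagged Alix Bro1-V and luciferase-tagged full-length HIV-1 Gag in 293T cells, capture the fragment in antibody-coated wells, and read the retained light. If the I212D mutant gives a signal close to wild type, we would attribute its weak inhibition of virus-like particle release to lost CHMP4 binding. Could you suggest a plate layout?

Give most of the plate to Gag variants. Bro1-V grips Gag at NC and at p6, and your wells, like beads, can retain a partner through one surviving contact. A more precise reading of full-length Gag will not tell you which contacts remain. In conventional pull-downs, I212D loses p6-deleted Gag, an observation still awaiting measurement, and there are anecdotal signs that it keeps the full-length protein. Probably p6 is compensating for an impaired NC contact.

1. Use the same Bro1-V plasmids as in your release assay. Isolated Bro1 would mislead you, as it binds Gag even with I212D.
2. Assign rows to wild type, mutant and no bait. Assign columns to full-length, p6-deleted and NC-deleted Gag, all tagged alike, and include replicates.
3. Match the input luminescence and verify comparable bait expression. For each Gag version, subtract the no-bait reading from the retained light and divide by the input.
4. Require wild type to capture each version clearly above background, then compare the mutant with it column by column. Loss of a truncated version is a further binding defect, direct or indirect.
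5. If there is a defect, return to the release assay and disable each contact separately in a matched background. The unaltered fragment must still inhibit. Continued inhibition marks a contact as dispensable, as with the p6-site mutation F676D. If inhibition requires the contact that I212D has lost, this mutant cannot tell you about CHMP4.

Is this layout sure to settle the matter? No. A single contact may not survive your plate washes even with wild type, leaving that column unreadable, and finding a defect does not show that it causes the phenotype.

If wild type fails a column, adjust the conditions or use beads. Otherwise, favor CHMP4 if the mutant matches throughout, and call the phenotype confounded if it loses a truncation.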